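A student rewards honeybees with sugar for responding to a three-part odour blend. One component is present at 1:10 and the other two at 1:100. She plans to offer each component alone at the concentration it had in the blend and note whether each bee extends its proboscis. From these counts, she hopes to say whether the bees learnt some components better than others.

**1. If every component matched the blend, could she conclude that all were learnt equally?**

No. A strong stimulus can release extension even from a weak memory, and a yes/no score cannot rise above yes. Presenting everything at 1:100 is open to the same problem.

**2. What change matters most?**

She should also test every component at 1:1000, ten times more dilute than the weakest in training. Poorly learnt components should lose their effect there first. Unrewarded tests should climb through 1:1000, 1:100 and 1:10, in random order within levels, with briefly rewarded blend trials between them. She should report proportions and use Cochran's Q, followed by McNemar tests against the blend at 0.05/9.

**3. What must she check before trusting a difference?**

Separate bees must be able to learn and discriminate each odorant at 1:1000. Rotating the dominant component and adding an equal-ratio blend shows whether the advantage follows concentration. Because few odorants underpin the tenfold rule, she should pilot it, going lower if nothing separates and somewhat higher if all responding disappears.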